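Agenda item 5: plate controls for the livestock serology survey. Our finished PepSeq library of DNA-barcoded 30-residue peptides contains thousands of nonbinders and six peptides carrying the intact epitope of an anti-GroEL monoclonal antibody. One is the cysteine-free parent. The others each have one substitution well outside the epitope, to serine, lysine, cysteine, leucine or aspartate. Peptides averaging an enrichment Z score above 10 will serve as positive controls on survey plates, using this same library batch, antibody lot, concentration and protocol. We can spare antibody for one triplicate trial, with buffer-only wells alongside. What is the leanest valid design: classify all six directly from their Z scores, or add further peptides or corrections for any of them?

The trial has to predict how these six peptides will behave on survey plates, and it shares its library batch, antibody lot, concentration and protocol with those plates. An extra source of signal therefore matters mainly if it is independent of the antibody or would differ between trial and survey.

The cysteine is the substitution most likely to do something beyond changing the sequence, since its thiol can form disulfides. A homodimer could gain avidity, but each species is a tiny fraction of a dilute pool, which makes self-pairing unlikely. Pairing with other library members would spread any passenger signal thinly. Even if oxidation affected recovery, that would complicate a comparison of affinities, which you are not making. Adding a reducing agent would depart from the survey protocol and could damage the antibody.

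Lysine could interact with the attached DNA, aspartate adds negative charge, and leucine could add a little stickiness, while serine should do very little. These are small changes on a conjugate dominated by its nucleic acid, and direct binding to beads or plastic would appear in your buffer-only wells. Differences in synthesis yield or barcode amplification are likewise present in those wells and will carry over with the batch.

The antibody could also recognise traces of bacterial GroEL carried over from the translation reagents, but any resulting competition would already be reflected in the measured scores. As for the statistics, six binders will barely disturb a background estimated from thousands of nonbinders, and a triplicate mean above 10 is far beyond ordinary noise. A peptide that falls short simply goes unused, without needing an explanation.

Run the single triplicate trial with its buffer-only wells and classify all six directly, accepting those with a mean Z score above 10. No further peptides or corrections are needed, including for the cysteine variant. I am confident this is valid for choosing controls under your matched conditions.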